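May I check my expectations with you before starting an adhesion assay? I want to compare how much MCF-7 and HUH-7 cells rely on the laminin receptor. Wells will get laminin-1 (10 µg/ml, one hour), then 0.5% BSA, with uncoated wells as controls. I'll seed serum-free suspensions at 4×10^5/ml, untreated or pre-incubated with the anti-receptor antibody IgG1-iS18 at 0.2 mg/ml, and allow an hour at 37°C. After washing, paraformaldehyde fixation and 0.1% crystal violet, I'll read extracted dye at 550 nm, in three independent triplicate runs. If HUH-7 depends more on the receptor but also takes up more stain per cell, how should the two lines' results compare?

Crystal violet absorbance is roughly the number of attached cells multiplied by the stain each one holds. Greater uptake by HUH-7 therefore raises its treated and untreated readings by the same factor, which cancels when you express each line relative to its own untreated wells. That would fail if the readings saturated, but you can simply dilute any extracts that exceed the reader's linear range.

I also considered whether 0.2 mg/ml of any antibody could reduce attachment. That is only about 1.3 µM IgG, added to wells already coated and blocked with a much higher concentration of BSA, and these epithelial lines are not expected to have appreciable Fc receptor activity. To reverse your comparison, a nonspecific effect would have to be large and favour one line, which is unlikely with a clean preparation in a compatible buffer. A matched irrelevant IgG1 would strengthen the claim of specificity, but its absence does not change what I would expect.

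HUH-7 should show the larger percentage fall in adhesion with IgG1-iS18. Its raw absorbance may be higher, even after treatment, so raw values and absolute drops will not rank dependence. Subtract the corresponding uncoated-well background, then calculate inhibition as 100 × (1 − treated/untreated) for each line in each run. As an illustration, HUH-7 falling from 1.0 to 0.4 is 60% inhibition, while MCF-7 falling from 0.5 to 0.35 is 30%. Expect partial inhibition in both, since integrins also bind laminin-1.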